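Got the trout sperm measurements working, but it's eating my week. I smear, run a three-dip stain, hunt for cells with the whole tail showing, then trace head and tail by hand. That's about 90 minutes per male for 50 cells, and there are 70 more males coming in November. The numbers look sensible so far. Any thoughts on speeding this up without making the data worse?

I'd separate photography from measuring and automate the heads.

- Adjust the dilution until you get several untangled cells per field, since hunting is probably your biggest cost.
- Stain in batches and photograph at fixed settings.
- Measure heads with an ImageJ macro using thresholding and Analyze Particles, then check the outlines. These cells don't need whole tails.
- Trace tails with the segmented line tool or SNT in Fiji, at 40×.
- Subsample your existing data to see whether 15 to 20 tails gives much the same male means. It usually does.

Check the new routine against five males you've already measured, and take every eligible cell in order so you don't favour short tails. In November, just make duplicate smears and keep some milt in buffered formalin as backup. Measuring can wait.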